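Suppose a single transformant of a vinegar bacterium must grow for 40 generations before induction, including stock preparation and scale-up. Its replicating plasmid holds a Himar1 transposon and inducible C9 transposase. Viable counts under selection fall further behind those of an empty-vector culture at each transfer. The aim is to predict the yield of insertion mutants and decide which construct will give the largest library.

Let N be the cell yield without losses, and let p be the fraction lost each generation. After g generations, N(1 − p)^g usable cells remain. If induction produces an insertion in a fraction f, the expected mutant count is

M = fN(1 − p)^g.

Choosing on activity alone maximises f. However, an active enzyme expressed prematurely may also raise p, whose effect compounds. For illustration, p = 0.15 leaves about 0.15% after 40 generations, whereas p = 0.01 leaves about two thirds. That difference would overwhelm a severalfold sacrifice in f.

Thus C9 is the first choice for brief expansion on a temperature-sensitive plasmid, but this declining culture calls for E137K, retaining Q131, with both an inducible promoter and a riboswitch.

Neither p nor the cause of loss can be assumed for a new host. Passage the replacement under selection for at least 40 generations and estimate p = 1 − R^(1/g), where R is cumulative yield relative to empty vector. Because mutants can share sites, count unique chromosomal junctions against uninduced samples, and pool inductions until that count plateaus at adequate depth.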